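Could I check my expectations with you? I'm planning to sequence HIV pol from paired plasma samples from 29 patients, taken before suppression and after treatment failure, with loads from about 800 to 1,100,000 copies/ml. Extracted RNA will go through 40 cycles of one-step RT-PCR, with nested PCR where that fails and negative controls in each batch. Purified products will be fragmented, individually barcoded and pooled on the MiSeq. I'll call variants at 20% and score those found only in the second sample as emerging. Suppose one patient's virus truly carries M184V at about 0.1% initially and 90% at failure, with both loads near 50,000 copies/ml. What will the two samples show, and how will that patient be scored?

Let's follow the molecules. At 50,000 copies/ml, extraction and aliquoting leave us roughly hundreds to thousands of templates, so nesting probably won't be needed. At 0.1%, we have a few mutant copies at most. Reverse transcription and PCR add errors and sampling noise, but lifting that variant to 20% would take a two-hundredfold enrichment. Purification and fragmentation have essentially no preference for this single-base change.

Could another patient's material intrude? Barcode misassignment during pooling is usually well below 1%. Carryover before PCR would have to supply a fifth of the product to create a call, which is unlikely against this much template with clean negative controls. It matters more for the nested, low-load samples. We can also confirm that the paired sequences cluster together, which would expose a replacement or swap.

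So we expect the first sample to be called wild type at codon 184, with any mutant reads lost in background error, and the second to show M184V at about 90%. The patient will be scored as having emerging M184V, correctly under our definition. That means it became detectable at the 20% threshold, and does not distinguish a new mutation from selection of a pre-existing minority, as happened here.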